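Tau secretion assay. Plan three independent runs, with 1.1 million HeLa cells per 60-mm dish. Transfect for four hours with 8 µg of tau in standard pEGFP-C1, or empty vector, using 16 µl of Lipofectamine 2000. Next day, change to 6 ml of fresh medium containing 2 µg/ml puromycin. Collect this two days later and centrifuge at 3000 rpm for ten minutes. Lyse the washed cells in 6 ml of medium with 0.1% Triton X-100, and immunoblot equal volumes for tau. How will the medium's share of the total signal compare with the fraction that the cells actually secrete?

The medium's share will greatly overstate secretion. Leakage from transfection damage alone might be modest, especially after a medium change, but the puromycin is decisive. Standard pEGFP-C1 confers G418 resistance and no puromycin resistance, so 2 µg/ml will kill most HeLa cells within two days, transfected or not. Tau made beforehand will spill into the medium and stay soluble through the spin, while washing away dead cells will shrink the lysate signal. The empty vector cannot reveal this because it makes no tau. Omit puromycin, which a transient assay does not need, and measure LDH in both fractions to check that tau release exceeds leakage.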